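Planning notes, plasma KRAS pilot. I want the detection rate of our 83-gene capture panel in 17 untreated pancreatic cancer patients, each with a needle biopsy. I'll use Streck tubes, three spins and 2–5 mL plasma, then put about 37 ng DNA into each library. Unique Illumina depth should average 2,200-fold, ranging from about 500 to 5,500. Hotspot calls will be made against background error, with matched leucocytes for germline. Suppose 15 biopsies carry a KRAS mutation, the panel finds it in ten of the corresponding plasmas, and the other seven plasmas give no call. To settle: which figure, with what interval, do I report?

Let's first ask whether the negative plasmas undermine the number. From 37 ng we have roughly 11,000 haploid genomes, of which we read about 2,200 at a typical position. A mutation at 1% gives about 22 reads, whereas one at 0.1% gives about two and will probably go uncalled. At 500-fold, even 1% gives only five. So we may well miss scarce mutant DNA, and a more sensitive assay might recover some of the five biopsy-positive misses.

That would matter if we were estimating how many patients have any circulating tumour DNA. But we're asking how often this panel detects it from this input, and those misses are part of the performance we're measuring. We don't correct for them or drop the shallower samples.

Could false positives inflate the count? We call against background error, have matched leucocytes, and find the biopsy's mutation in all ten positive plasmas. There is little room for that explanation.

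Then we choose the denominator. Restricting it to the 15 KRAS-positive biopsies tells us how often plasma recovers a known tissue mutation. Our stated question covers everyone tested, so the two patients without a biopsy KRAS mutation stay in. They are also too few to support a useful specificity estimate.

We report a detection rate of 10/17, or 59%, with an exact binomial 95% confidence interval of about 33–82%. As a separately labelled secondary figure, we give sensitivity for biopsy-confirmed KRAS mutations of 10/15, or 67%, with an exact interval of about 38–88%. We state the plasma volume, DNA input and depth alongside these, and describe the seven negatives as having no mutation detected.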